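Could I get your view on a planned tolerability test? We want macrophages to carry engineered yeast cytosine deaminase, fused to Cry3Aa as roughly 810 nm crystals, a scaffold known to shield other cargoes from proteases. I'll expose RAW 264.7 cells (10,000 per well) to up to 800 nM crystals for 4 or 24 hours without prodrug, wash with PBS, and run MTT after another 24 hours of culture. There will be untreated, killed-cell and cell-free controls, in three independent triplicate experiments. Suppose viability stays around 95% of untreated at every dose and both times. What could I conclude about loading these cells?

Let's follow the crystals into the well. At about 810 nm they should settle onto the cells and are a good size for phagocytosis, so substantial exposure is likely. Could the macrophages look healthy simply because they destroy the enzyme? That would require most of it to disappear quickly, despite a scaffold that protects other cargoes. More importantly, we have added no 5-fluorocytosine, so even fully active enzyme has no prodrug to convert into 5-fluorouracil. We would expect little enzymatic toxicity either way, and degradation would not undo the finding that cells tolerate loading.

Next we ask whether MTT could hide damage. Crystals or residual bacterial material could activate macrophages and change dye reduction per cell, while the PBS wash could remove loosely attached cells. Losing cells would lower the signal, however, and increased metabolism would have to cancel that loss almost exactly at every dose and both times. That is unlikely. Our cell-free wells, provided they contain crystals, cover direct dye reduction and light scattering.

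Finally, RAW cells grow quickly, so crowded wells could flatten the MTT response and conceal modest growth inhibition. The killed-cell control does not test that upper range. Still, the shorter exposure gives us a less crowded comparison with the same result, and major killing should remain visible. A look at the wells and a cell-number dilution series would settle the point.

We could conclude that exposure to up to 800 nM crystals for 4 or 24 hours is well tolerated by RAW 264.7 cells, with no appreciable loss of metabolic viability a day later. That supports using these loading conditions. How much enzyme the cells take up, whether it stays active, and whether they still migrate or survive prodrug treatment are separate measurements for the next stage.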